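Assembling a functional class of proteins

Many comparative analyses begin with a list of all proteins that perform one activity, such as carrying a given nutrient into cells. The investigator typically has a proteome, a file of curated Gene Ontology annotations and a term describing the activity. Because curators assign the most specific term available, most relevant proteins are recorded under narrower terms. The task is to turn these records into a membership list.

Collecting every is_a descendant assumes that all links between terms are true. Evidence filters cannot test this assumption, since they concern only the assignment of proteins to terms. Thus the 2025-03-16 release makes glutamate-gated ion channels (GO:0004970) descendants of amino acid transporters (GO:0015171), and correctly annotated channels inherit an activity they lack.

Begin by listing the root and its descendants with their definitions and directly annotated proteins. The decisive step is to compare each contributing definition with the definition of the class. For transport, the named molecule must itself cross the membrane. Trace any mismatch toward the root to find the wrong link, then subtract the misplaced term and its descendants. Collect proteins through direct annotations to the remaining terms, which preserves those with other valid support. Finally, review the list by family, domain and other functions to confirm that intruders are gone and established members remain.

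The harm ranges from a stray protein to a sizeable family. How often such links occur is not established, so inspect the release in use. Where every contributing term fits, nothing needs subtracting.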